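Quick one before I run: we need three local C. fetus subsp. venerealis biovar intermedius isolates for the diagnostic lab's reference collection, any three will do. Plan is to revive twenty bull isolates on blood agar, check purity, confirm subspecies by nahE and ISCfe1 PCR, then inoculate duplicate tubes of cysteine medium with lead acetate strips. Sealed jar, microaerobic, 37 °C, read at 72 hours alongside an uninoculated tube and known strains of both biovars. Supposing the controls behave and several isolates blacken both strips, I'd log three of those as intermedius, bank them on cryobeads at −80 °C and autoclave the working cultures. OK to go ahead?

The strip reports hydrogen sulfide that reaches it, so the main question is whose gas it caught. In a sealed jar, sulfide from a strong producer could escape a loosely capped tube and darken a neighbour's strip, and duplicates could both be affected. However, your uninoculated tube and known biovar venerealis strain share that atmosphere. If their strips stay white while the candidates blacken both of theirs, drifting gas is an unlikely explanation. The uninoculated tube also covers sulfide released by the medium itself.

Sulfide could also stay dissolved or escape before marking the paper, making a weak producer look negative. That would matter for a prevalence estimate, but you only need three clear positives, and the known intermedius strain shows that the medium and strips work.

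The other concern is sulfide made in the right tube by the wrong organism. Bulls can carry Campylobacter sputorum, a strong producer, and C. fetus subsp. fetus is also typically positive in cysteine medium. Your purity check and nahE result address the former, and ISCfe1 addresses the latter. Molecular and glycine tolerance typing occasionally disagree, so a small classification risk remains, but nothing here points to atypical isolates, and you are using the strip only to separate biovars after assigning the subspecies. Since you bank the chosen isolates before autoclaving, they remain available for further typing.

Go ahead as planned. With the controls behaving as you describe, I am fairly confident that the risk of mislabelling your three isolates is low.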